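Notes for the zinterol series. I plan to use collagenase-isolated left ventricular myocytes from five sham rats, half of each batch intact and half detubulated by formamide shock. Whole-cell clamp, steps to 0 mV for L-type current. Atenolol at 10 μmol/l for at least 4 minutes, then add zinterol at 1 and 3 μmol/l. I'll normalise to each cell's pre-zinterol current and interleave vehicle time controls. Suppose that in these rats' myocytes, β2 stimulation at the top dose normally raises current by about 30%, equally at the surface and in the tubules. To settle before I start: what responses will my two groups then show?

If this series misled you despite clean vehicle controls, the likeliest unseen step would be the formamide shock, because vehicle traces measure rundown and say nothing about whether a cell can still respond. Damage to surface β2 signalling would look like a preference for the tubules. However, it would need to remove a substantial part of the response, perhaps a third or more, to be noticeable. Formamide works by a brief osmotic disruption and is washed out, and surviving rod-shaped cells generally retain functional surface channels and β-adrenergic regulation. Nothing here suggests damage on that scale.

Vehicle controls would also miss atenolol competing at β2 receptors, since its selectivity is limited at 10 μmol/l. With rough affinities of 1 μmol/l for atenolol and a few tens of nanomolar for zinterol, the top dose should still occupy around 90% of those receptors. Any small reduction would apply to both groups.

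Incomplete detubulation could hide a real difference between compartments, so it is worth confirming the capacitance drop, roughly a quarter to a third. Under your supposition, though, it cannot change the percentage response, because any mixture of two components that each rise by 30% also rises by 30%. If an intact cell has an illustrative 400 pA at the surface and 600 pA in the tubules, it goes from 1,000 to 1,300 pA, while its detubulated counterpart goes from 400 to 520 pA.

You should therefore see about a 30% increase in both groups at 3 μmol/l, or about 1.3 times baseline after allowing for rundown, with a similar or somewhat smaller rise at 1 μmol/l. Detubulated cells will have a smaller starting current and a smaller absolute increment, but the normalised responses should match.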